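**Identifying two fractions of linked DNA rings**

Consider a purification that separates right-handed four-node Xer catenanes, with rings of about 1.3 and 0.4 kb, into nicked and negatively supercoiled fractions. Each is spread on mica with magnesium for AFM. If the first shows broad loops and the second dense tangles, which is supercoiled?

The tangles are tempting, but under these conditions such catenanes can cluster when nicked and open out when supercoiled. The reason remains uncertain. Interpret the fractions against a known pair, made by nicking half of a supercoiled sample and mock-treating the rest. Purify and deposit the pair identically, verify both by gel, and compare their shapes blind, untraceable molecules included. Call the tangled fraction supercoiled from its appearance only if the known supercoiled sample is clearly more compact. Otherwise, identify both fractions by electrophoresis beside that pair.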